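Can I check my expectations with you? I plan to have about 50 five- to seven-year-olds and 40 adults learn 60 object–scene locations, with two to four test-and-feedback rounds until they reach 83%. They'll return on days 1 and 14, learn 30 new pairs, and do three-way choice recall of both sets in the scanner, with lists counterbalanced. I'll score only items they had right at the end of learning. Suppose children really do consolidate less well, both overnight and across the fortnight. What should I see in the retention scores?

If this study gave you the wrong answer despite everyone reaching criterion, I would look first at what that criterion conceals. Children will probably need more rounds, and extra practice could strengthen their memories. To hide a consolidation deficit, though, it would have to leave them better trained than adults. With only two to four rounds, and adults more likely to overshoot 83%, those extra rounds should mostly help children catch up.

The opposite possibility is that more of the children's correct answers at the end of learning are lucky guesses. With three choices, roughly a tenth of correct answers at 83% accuracy could be guesses. That might add a few points to the age gap, but it would also affect the newly learned pairs, which give you a baseline.

So your expectation holds. Both groups should score highest on new pairs, lower on day-old pairs and lowest on 14-day-old pairs. Children should lose more than adults at both delays, probably with the widest gap at day 14, unless they approach the 33% chance floor. Test the age difference in the drop from new to older pairs, and report training rounds and final learning accuracy alongside it.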